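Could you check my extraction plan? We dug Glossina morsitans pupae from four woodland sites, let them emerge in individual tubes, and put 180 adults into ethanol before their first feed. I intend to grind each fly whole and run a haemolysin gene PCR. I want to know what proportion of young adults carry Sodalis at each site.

A whole-fly positive arises from any target DNA in the insect, whether resident or swallowed. In trapped adults, trypanosome DNA from a meal reportedly lingers up to eight days in abdomens but only a day in heads, so those surveys should extract the head and proboscis.

Your flies never fed, so they contain no blood meal residue, and the Sodalis they carry is inherited. Grind them whole as planned. Confirm that negatives amplify with a tsetse PCR, check apparent absence by qPCR, and report positives over flies successfully tested at each site.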